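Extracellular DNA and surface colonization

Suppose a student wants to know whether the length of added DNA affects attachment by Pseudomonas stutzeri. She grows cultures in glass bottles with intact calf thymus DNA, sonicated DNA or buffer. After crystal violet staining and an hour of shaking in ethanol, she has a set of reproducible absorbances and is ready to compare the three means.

Those means describe only the stain that dissolved. Biofilms formed under different treatments can withhold different proportions from ethanol, so a real increase may vanish however reproducible the readings are. Before interpreting them, she should drain each bottle and extract it for another hour with the same volume of 10% acetic acid, including bottles that appear clear. She then measures absorbance at 570 nm against that solvent and reports the group comparison for each extract. Matching ethanol values accompanied by unequal acid values reveal a difference in bound dye.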